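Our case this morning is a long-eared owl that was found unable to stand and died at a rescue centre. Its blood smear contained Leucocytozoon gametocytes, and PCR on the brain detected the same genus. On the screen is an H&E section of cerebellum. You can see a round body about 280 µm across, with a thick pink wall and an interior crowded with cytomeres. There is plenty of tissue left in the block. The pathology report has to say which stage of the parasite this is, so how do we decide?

Most people would add up the size, wall and cytomeres and say megalomeront. But ordinary meronts, each usually under 50 µm, show all three when packed into a blood vessel. You must find out whether that pink wall belongs to a vessel.

Cut adjacent 2 µm sections for H&E, genus-specific hybridization and alpha-smooth muscle actin staining. The probe identifies the parasite but cannot stage it. Using normal vessels as your control, look for actin-labeled smooth muscle or pericytes in or just around the wall. Then look for a lining of flat to cuboidal cells, erythrocytes inside an intact wall, and branches joining nearby capillaries.

You need agreement across sections, because capsule myofibroblasts can express actin and ruptured megalomeronts admit blood. If labeling and anatomy agree, report an intravascular meront cluster and note any occlusion. Reserve megalomeront for one enlarged host cell with a central body, its greatly enlarged nucleus, which may lie deeper in the block. Otherwise, leave the stage undetermined. These criteria rest on little material, so test your reading on further levels.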